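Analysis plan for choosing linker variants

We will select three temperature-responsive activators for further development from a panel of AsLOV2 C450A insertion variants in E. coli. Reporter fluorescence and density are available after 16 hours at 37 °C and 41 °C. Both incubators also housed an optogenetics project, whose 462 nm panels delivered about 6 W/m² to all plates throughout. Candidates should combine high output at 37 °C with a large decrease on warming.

Selection will wait for a repeat in darkness. Despite C450A, overnight blue illumination can inactivate these hybrids, so ranking the existing ratios could discard excellent switches whose 37 °C output was already suppressed.

We will regrow the panel shielded from light and rank it by fluorescence per density at 37 °C divided by that at 41 °C, requiring high 37 °C output. Brief light during plate loading is acceptable. We will apply no common correction to the old readings, because light sensitivity may differ among variants and has not been established here.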